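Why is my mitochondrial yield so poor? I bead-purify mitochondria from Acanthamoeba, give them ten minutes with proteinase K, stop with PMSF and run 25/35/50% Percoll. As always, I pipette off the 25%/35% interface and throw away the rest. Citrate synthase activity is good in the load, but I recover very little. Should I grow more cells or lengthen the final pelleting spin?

You are probably throwing the mitochondria away. After proteinase K, look for them on top of the 50% layer, where they can arrive with both membranes intact. Extra cells or longer pelleting won't correct sampling the wrong interface.

The likely explanation is that bits of lighter organelles cling to isolated mitochondria and hold them up. The enzyme severs those attachments. Since the 25%, 35% and 50% layers start at only about 1.07, 1.08 and 1.10 g/mL, a slight gain in density is enough to cross a whole step. The beads don't change which interface they reach.

Next time, leave some of the sample untreated and give it its own gradient. Pull about 2 mL from each interface with a needle through the side, so that you avoid dragging through lighter material. Mix each fraction with 12 mL of isotonic buffer and pellet for 10 minutes at 15,000 g. Then measure citrate synthase and contaminant markers in all four pellets, and verify integrity by electron microscopy or protease protection.

The mechanism is unproven and strains may differ, but this will show where your activity goes.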